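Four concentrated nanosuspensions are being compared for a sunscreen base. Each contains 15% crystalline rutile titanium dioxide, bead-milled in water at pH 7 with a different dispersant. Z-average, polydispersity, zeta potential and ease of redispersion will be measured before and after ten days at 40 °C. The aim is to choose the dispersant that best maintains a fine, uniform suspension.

Steady size readings can conceal needle growth when a solid dissolves enough for fine particles to feed larger crystals, and microscopy must then precede ranking. Here the solid is rutile, which is effectively insoluble in neutral water at these temperatures, so that route is closed. The relevant failures are aggregation and caking, which the planned measurements address. We will therefore compare changes in Z-average and polydispersity, use zeta potential as supporting evidence, and select the finest, least changed suspension that redisperses readily. No screen for needles is required.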